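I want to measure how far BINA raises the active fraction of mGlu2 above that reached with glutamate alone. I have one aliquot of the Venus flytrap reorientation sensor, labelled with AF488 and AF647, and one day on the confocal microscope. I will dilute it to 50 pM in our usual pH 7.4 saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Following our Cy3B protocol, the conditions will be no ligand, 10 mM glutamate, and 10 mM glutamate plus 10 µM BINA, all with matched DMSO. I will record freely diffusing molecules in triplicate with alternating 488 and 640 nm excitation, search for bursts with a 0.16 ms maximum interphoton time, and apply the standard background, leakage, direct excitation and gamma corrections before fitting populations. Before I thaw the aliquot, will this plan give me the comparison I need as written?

Activation of this sensor lowers FRET, so I will be counting bursts rich in donor photons as active receptors. Anything that adds green light or removes red light could raise that count. Acceptor bleaching is one route, but alternating excitation lets me recognise it, provided I select on the acceptor signal. Matched DMSO covers solvent effects, and 10 mM glutamate is saturating. The new dye pair will shift the peaks, so I cannot borrow the Cy3B positions, but my own three conditions should locate them.

What else changes with the dye? I am now exciting at 488 nm, where trace impurities often fluoresce more than under the green light used for Cy3B. My detergents are present at tens of micromolar, roughly a million times the receptor concentration, and BINA is in 200,000-fold excess. Even a rare fluorescent contaminant could outnumber my sensor. BINA is also hydrophobic, so it and any impurities may gather in micelles or aggregates that cross the focus as bright particles. Success with Cy3B does not establish that these solutions are dark at 488 nm.

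Standard background correction subtracts an average rate and cannot remove discrete flashes. A 0.16 ms interphoton limit corresponds to only about six thousand counts per second, so a background of a few thousand could also lengthen or join bursts. False events would accumulate at low FRET, and those coinciding with receptors would pull real values downward. If the detergents are responsible, every condition would look more active and BINA's increment would shrink. If the BINA solution is responsible, I could manufacture the increase I hope to measure. Triplicates would reproduce either error.

I do not know that this background is present, but I cannot trust the plan as written. Before thawing, I will record protein-free versions of all three solutions with identical settings, proceeding only if background is low and bursts are rare, and otherwise saving the aliquot until I have cleaner reagents. In the analysis, I will require every burst to show acceptor emission under 640 nm excitation.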